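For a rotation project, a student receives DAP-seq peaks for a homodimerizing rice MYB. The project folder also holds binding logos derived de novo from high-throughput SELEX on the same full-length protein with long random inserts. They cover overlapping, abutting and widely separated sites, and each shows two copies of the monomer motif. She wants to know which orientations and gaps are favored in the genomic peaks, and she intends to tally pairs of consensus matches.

**1. When would such a tally mislead, and does that apply here?**

It misleads when tight packing, usually at gaps of about 0–1 bp, causes one subunit to prefer bases unlike the monomer motif. A common dimeric site can then go uncounted because it contains only one recognizable copy. Here the logos were learned without imposing a consensus, from the same intact protein, and both halves match the monomer even in the closest arrangements. The cause of undercounting is absent, so her plan is appropriate.

**2. How should she carry it out?**

She first takes windows of equal length centered on the peak summits and marks every consensus match on either strand. She classifies each pair as direct, inverted or everted and records its gap, keeping the motif boundaries fixed and including the overlaps seen in the logos.

Next she generates many background sets with the same number of monomer matches per window, but with positions and strands randomized. Preserving monomer abundance is the most important control, since ordinary base shuffling destroys single sites and can make every arrangement seem favored.

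For each orientation and gap, she calculates enrichment as observed pairs divided by the mean number of background pairs. She ranks the arrangements and keeps the raw counts beside the ratios, because a large ratio based on a handful of sites is unreliable. She also checks that the leading counts lie well outside the spread of the background sets, given how many arrangements she has examined.

**3. What should she confirm and report?**

She should test the leading arrangement by gel shift alongside a probe bearing one site, looking for the slower complex expected of a dimer. Her report should list the enriched arrangements with their counts and ratios. A tight spacing that stays at background can be reported as not enriched in these peaks, with no further motif discovery. These conclusions apply to this protein, and a paralog would need its own evidence.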